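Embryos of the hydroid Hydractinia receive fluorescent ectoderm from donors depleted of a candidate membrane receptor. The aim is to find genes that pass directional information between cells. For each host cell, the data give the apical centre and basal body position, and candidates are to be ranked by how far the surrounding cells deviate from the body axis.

Each measured direction, θ = atan2(Δy, Δx) from centre to basal body, reflects the axial cue, signals from neighbours and any disturbance left by surgery. Because neighbours align with each other, a local disturbance can travel. In Clytia, incomplete integration alone can produce a far-reaching aboral pole.

Let f be the fraction of grafts that integrate poorly, A their mean deviation, and G the mean around integrated grafts. The pooled score is then

D = fA + (1 − f)G.

Gene function must be inferred from G, yet a knockdown that merely raises f can top the ranking. Subtracting controls cannot fix this when f differs.

Therefore determine f independently of θ. First examine actin side views of uncompressed embryos, flagging protrusions, rosettes or smooth rings of elongated cells relative to ungrafted tissue. Report f per treatment, then compare G with matched controls across embryos.

Split G by side and position, since Clytia core polarity knockdowns reverse aboral neighbours, spare oral and lateral ones, and are masked near Wnt3. That lightly tested pattern may not transfer, so check hits in flat, injected mosaics.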